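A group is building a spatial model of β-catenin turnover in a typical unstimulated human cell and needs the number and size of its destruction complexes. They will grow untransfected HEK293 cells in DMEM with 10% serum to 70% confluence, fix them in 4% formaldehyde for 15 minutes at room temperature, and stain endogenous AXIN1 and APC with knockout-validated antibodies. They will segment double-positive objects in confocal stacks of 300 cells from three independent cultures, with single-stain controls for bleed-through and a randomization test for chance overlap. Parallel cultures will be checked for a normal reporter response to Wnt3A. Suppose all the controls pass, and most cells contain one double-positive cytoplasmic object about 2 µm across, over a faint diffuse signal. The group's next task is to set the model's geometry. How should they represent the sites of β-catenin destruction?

The staining gives good reason to believe that the large object exists and contains both proteins. Knockout validation supports antibody specificity, the imaging controls exclude bleed-through and chance overlap, and endogenous staining avoids the puncta produced by AXIN1 overexpression. Fixation can redistribute proteins, but is unlikely to create one large body per cell across three cultures.

The difficulty lies in treating HEK293 as a typical human cell. This line was transformed with adenovirus DNA and expresses E1A and E1B proteins even when untransfected. E1B-55K accumulates in a large cytoplasmic body, usually near the nucleus, where it sequesters host proteins such as p53. A single object about 2 µm across fits that structure well, though results on whether AXIN1 and APC collect there differ between labs. The centrosome is another candidate, since AXIN1 and APC can associate with it, although an interphase centrosome is usually smaller. Proteins trapped in a viral inclusion would pass every control described, in all 300 cells.

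Does the normal Wnt3A response show that the object destroys β-catenin? It shows only that regulated destruction occurs somewhere. Complexes below the confocal resolution limit could do that work while appearing as diffuse signal, which segmentation discards. Nor does faint mean scarce. A 2 µm sphere occupies about 4 µm³, so in an illustrative cytoplasm of 1,000 µm³, even twentyfold enrichment would leave over 90% of the protein outside it.

Assigning all destruction to that sphere would force β-catenin to travel to a single sink. Encounter times, concentration gradients and fitted rate constants could then reflect a peculiarity of this line, even if the model reproduced overall turnover.

An E1B-55K body is the leading explanation, though its identity is unproven and these images cannot establish the number or size of active complexes. Co-staining for E1B-55K and repeating the imaging in human cells with an intact Wnt pathway and no adenoviral genes would test that reading. Meanwhile, the group should represent destruction as many small sites distributed through the cytoplasm, treating their number and size as uncertain parameters and leaving out the 2 µm body.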